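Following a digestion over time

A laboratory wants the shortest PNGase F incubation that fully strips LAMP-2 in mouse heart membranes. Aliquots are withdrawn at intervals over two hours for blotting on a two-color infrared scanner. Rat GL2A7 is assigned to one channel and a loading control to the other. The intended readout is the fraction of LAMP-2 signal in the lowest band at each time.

Before collecting any aliquots, secure an antibody validated on fully deglycosylated mouse LAMP-2. An isoform-appropriate antibody to the cytoplasmic tail is a sensible candidate. GL2A7 should be presumed blind to the final product, so its signal is likely to fade away without a core band ever appearing. The planned fraction then cannot be calculated, and raising the scanner's sensitivity will not repair it. Nor does the time of disappearance mark completion, since binding might fail while some glycans remain.

Put a validated rabbit antibody in one channel and GL2A7 in the other, and assess loading with a total protein stain. This arrangement also tests the signal loss locally, which is necessary because it is not well established and laboratories differ. Include an enzyme-free sample incubated for the full two hours. Fading in that sample suggests proteolysis or a handling fault.

Using the validated channel alone, divide the signal in the final band, near 40-50 kDa, by all LAMP-2 signal in the lane. Choose the earliest time at which this fraction levels off and no intermediates remain.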